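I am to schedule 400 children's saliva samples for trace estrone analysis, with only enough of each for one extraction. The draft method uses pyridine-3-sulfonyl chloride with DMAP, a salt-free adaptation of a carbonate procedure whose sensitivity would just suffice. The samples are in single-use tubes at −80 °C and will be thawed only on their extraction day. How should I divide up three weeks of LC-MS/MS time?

Repeated thawing would be the common worry in a long campaign, but each tube is thawed just once. What bothers me is committing irreplaceable material to an adapted reaction on the strength of its parent's performance. Changing the ingredient that drives a reaction can lower its yield, and quality controls read as ratios to a co-reacted standard may pass regardless.

With estradiol and this reagent, DMAP produces only about 40% of what carbonate does, for reasons still unsettled. Estrone is labelled at a corresponding phenol, so I suspect a similar loss, though I cannot assume its size. I could use up the collection and be left with no numbers for the lowest samples.

I will therefore reserve the first three days for choosing the base. Quinuclidine in acetonitrile is my leading candidate, because it matches carbonate for estradiol. I will spike pooled saliva extracts equally with estrone and react replicates with quinuclidine, DMAP or carbonate, starting at 60 °C for 15 minutes with enough base for all the acid. After identical desalting, absolute areas should show whether quinuclidine reaches the buffer's yield here too. I will book the sample batches only once the chosen base gives an adequate quantification limit in saliva.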